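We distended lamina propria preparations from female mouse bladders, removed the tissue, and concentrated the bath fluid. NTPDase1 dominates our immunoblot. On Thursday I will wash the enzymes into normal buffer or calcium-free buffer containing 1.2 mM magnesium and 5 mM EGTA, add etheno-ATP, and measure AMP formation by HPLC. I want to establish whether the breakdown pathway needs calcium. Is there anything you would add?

Your only substrate is ATP, which ENPP enzymes can convert straight to AMP, concealing a blocked ADP step. Despite NTPDase1's tolerance for either ion, magnesium with EGTA can make this mixture consume ATP faster yet stop consuming ADP, which then accumulates.

Run 2 µM etheno-ATP and etheno-ADP in separate tubes, in both buffers, using identically washed enzymes. Follow substrate loss at 37°C for an hour, sampling every two minutes initially, and judge each step independently. Laboratories disagree on this effect, so verify it yourself, including calcium add-back.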